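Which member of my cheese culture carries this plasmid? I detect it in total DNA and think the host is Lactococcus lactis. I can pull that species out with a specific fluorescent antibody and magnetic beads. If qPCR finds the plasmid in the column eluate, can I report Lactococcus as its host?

Not yet, because the plasmid could belong to another species clinging to your lactococci, however specific the antibody is. After attaching antibody and beads, wash away any serum and incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C. Only then run the column. This can free the neighbours while leaving your target fluorescent and magnetically retained. Your antigen's tolerance is unknown, so compare recovery with an untreated aliquot and check purity by plating and sequencing. If plasmid copies per Lactococcus chromosome fall sharply after digestion, suspect a different host.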